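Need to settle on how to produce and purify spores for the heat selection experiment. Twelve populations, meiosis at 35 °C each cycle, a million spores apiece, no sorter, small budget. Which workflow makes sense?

I'd sporulate on acetate plates, since near their upper temperature limit some strains sporulate well on agar but barely in liquid. Then kill unsporulated cells with Zymolyase followed by detergent. It's cheap, handles twelve populations in an afternoon, and avoids a heat kill that would add selection for spore heat resistance.

Grow each population overnight in 5 mL YPD at 30 °C. Pellet, resuspend in 450 µL water and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar, plus any required supplements). Incubate at 35 °C for ten days, with a water tray to limit evaporation, then scrape the lawn into water. That's at least 100 million cells, so even 5% tetrads and 20% recovery gives about four million spores.

Plates don't help every strain, so pilot the ancestor on plates and in liquid, then fix the method and harvest day by tetrad yield. For liquid, pregrow overnight in YPA, wash twice and shake at an OD600 of about 1 in 10 mL of prewarmed 1% potassium acetate in 100 mL flasks. Count both on days four, seven and ten, and start at 33 or 34 °C if neither yields enough.

Resuspend each pellet in 1 mL of buffer without sorbitol, containing 0.5 mg/mL Zymolyase 20T and 10 mM DTT, and digest for one to two hours at 30 °C. Spin, treat with 1% SDS for ten minutes, then wash three times in 0.01% Triton X-100, which keeps spores from sticking to the plastic. Vortex with glass beads or sonicate briefly to separate them, since attached sisters tend to mate with each other.

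Count with a hemocytometer and plate a dilution, because hot meiosis can produce many dead spores and you want a million viable ones. Germinate and mate them in a dense patch on YPD at 30 °C, then expand and freeze some every cycle.

The main risk is selecting diploids that skip meiosis and survive the purification. Run an unsporulated stationary culture through it, aiming for under one survivor per 100,000 cells, and check every few cycles that colonies from purified spores show marker segregation. If the kill is leaky, lengthen the digestion first. Ether is a cheap fallback if you have a fume hood, while 55 °C for ten minutes suits you only if general heat tolerance is an acceptable outcome. If possible, carry control lines sporulated by the same method at 30 °C to reveal adaptation to the handling.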